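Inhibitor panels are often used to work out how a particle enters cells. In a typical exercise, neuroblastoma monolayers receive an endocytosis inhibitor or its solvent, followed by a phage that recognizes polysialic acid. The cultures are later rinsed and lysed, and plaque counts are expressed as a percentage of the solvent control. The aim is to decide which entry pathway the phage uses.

Rinsing leaves receptor-bound phage on the membrane, where it can mask even a complete block of entry. Acid may injure the monolayer without removing it all, and proteolysis gives incomplete inactivation. Soluble receptor releases it gently. Apply fresh medium containing 1 mg/mL polysialic acid three times, for five minutes each at 37 °C, keeping the inhibitor present because uptake can continue. Wash five times in PBS. Before calculating percentages, subtract each condition's matched unlysed titer from its lysed titer. A large unlysed fraction means that more competition is needed.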